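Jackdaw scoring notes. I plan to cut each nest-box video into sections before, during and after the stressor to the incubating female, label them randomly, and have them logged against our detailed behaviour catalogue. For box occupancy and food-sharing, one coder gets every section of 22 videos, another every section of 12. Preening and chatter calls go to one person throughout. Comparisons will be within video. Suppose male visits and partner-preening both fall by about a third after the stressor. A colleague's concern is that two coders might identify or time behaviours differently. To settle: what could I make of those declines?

If these declines turned out to be wrong despite tidy scoring, where could the error have entered? Your colleague's route would work if one person scored the before sections and another the after sections. Here, each video stays with one coder and is compared with itself. Someone who consistently misses a tenth of visits records the same proportional fall, and a consistent timing habit applies on both sides. To manufacture a decline, a coder would have to miss about a third more of the visits specifically after the stressor, despite random labels and a detailed catalogue. That is implausible for something as conspicuous as a male entering a box. Preening has only one coder, so differences between coders cannot explain that decline at all.

Working further back, random labels cannot see how the sections were cut or how much opportunity each offers. Unequal lengths are easily handled by using rates. More relevantly, a male can only preen his partner while he is there, so a third fewer visits could produce a third less preening with no change in what he does per visit. Both declines would still be real, but they might reflect one behavioural change.

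Further back again, after is always later than before. Ordinary drift would need to reach a third over the recording to explain everything. Nothing you describe shows such a trend, although matched undisturbed footage would be the way to support a specifically causal claim.

Provided the intervals support them, you can treat these as real within-video declines of about a third in male visits and partner-preening following the stressor. Report preening per minute together as well, to show whether it simply tracks attendance. Double-scoring a few videos would give you an agreement figure for the methods, but the division between coders does not undermine the result or call for rescoring.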